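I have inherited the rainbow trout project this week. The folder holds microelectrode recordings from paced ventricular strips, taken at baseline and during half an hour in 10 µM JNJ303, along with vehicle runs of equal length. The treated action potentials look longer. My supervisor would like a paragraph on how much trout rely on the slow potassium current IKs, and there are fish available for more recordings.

Before writing, I need evidence that this drug blocks trout IKs. Its reputation comes from mammals. It hardly touches the zebrafish channel at this dose and still lengthens zebrafish action potentials, so prolongation alone could mislead me. I don't know whether trout are the same.

I'll start by finding where the delay falls. For each strip I'll measure duration at 25% and 80% repolarization, averaging about ten beats, and compare changes against vehicle. Losing IKs should increase APD80 − APD25 and reduce APD25/APD80. If APD25 rises and the difference stays put, the delay is early and points elsewhere.

Shape can't distinguish IKs from IKr, so the spare fish go to a second experiment. I'll block IKr with E4031, let the duration settle, and add JNJ303 with E4031 still flowing. The tissue should now depend more on IKs, making the percentage prolongation larger if that is the target.

If both results favor IKs, I'll request voltage clamp of trout Kv7.1 with and without KCNE1. Until all three agree, my paragraph will describe a prolongation whose cause is unassigned.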